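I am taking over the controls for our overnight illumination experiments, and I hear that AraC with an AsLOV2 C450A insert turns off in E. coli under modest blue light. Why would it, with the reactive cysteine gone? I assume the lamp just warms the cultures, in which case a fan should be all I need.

The shutoff is real at about 6 W/m² for 16 continuous hours, but my explanation was hasty. Going from 37 °C to 41 °C does turn this hybrid off, so heat could contribute, though I doubt it accounts for everything. More plausibly, long exposure gets the domain into its lit state without the cysteine. I therefore can't count on a fan. I will run the mutant and insert-free AraC through our whole schedule beside foil-wrapped copies, and take my dark reference from the wrapped mutant.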